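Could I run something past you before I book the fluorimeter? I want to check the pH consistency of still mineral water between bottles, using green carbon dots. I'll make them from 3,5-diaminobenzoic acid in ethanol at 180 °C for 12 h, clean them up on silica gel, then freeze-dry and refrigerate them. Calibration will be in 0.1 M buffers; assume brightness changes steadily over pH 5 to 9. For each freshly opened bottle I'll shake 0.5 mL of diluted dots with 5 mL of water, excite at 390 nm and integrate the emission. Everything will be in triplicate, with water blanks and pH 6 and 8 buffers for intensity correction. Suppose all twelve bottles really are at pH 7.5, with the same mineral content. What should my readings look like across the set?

Twelve bottles with the same pH and mineral content present the dots with the same chemical environment. Any spread in the readings must therefore come from something that differs between measurements, while an influence shared by all twelve can only move them together.

Photobleaching could create such a difference if later samples received dots that had seen more light. To matter, the loss would have to exceed ordinary pipetting and instrument scatter, roughly a few percent. Each aliquot spends only a short time in the beam, and carbon dots are generally fairly stable under that exposure. With the stock kept covered, appreciable bleaching is unlikely, and the pH 6 and 8 buffers would track any gradual fading if read through the session.

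The 0.1 M calibration buffers are much saltier than mineral water, which can shift the dots' apparent acid dissociation constants. The dots may also nudge the pH of weakly buffered water. The resulting offset could reach several tenths of a unit or more, and the correction buffers would not remove it. However, identical water and an identical dose of dots give the same offset in every bottle, so the consistency comparison survives.

Shaking also exchanges carbon dioxide with air, usually raising the pH of such water slightly. Brief, similar mixing in capped tubes followed by prompt reading should keep differences between bottles small.

The readings should therefore form one tight cluster, with no trend in measurement order and with bottles differing about as much as the triplicates do. A rough expectation is a few percent in intensity, or around 0.1–0.2 pH unit, depending on the calibration slope. The cluster need not be centred on 7.5, and quoting an absolute pH would call for an electrode check, but the plan is suitable for testing consistency between bottles.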